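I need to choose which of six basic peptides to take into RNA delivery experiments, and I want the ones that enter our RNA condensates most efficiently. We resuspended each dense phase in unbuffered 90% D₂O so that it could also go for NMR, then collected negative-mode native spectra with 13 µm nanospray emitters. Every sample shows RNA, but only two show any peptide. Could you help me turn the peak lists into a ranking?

The usual approach is to rank by peptide-to-RNA intensity, but that could discard your best candidates. In negative mode, heavy water can make an abundant peptide practically invisible while RNA remains strong, most likely because sodium adducts disperse the peptide's signal.

First, remake all six samples in H₂O, preserving concentrations and emitter size. Measure both sets repeatedly, taking both polarities from each emitter without adjusting the tuning. Divide each peptide's top-peak signal-to-noise in H₂O by its D₂O counterpart. A predominantly negative-mode drop with extra sodium adducts flags solvent interference. For peptides that vanish entirely, look for those adducts at 10, 25 and 50% D₂O.

Next, try confirming peptide identities in your original samples using 1 µm emitters, ammonium acetate or in-source activation near 100 V, adjusted for your instrument. Some signal will probably stay lost.

Finally, dissolve the dense phases completely, measure their peptide content by quantitative NMR, and rank by the fraction of input peptide incorporated. H₂O intensities cannot replace this, since peptides can obscure RNA. Evidence across peptides is limited, so test all six and apply no correction factor.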